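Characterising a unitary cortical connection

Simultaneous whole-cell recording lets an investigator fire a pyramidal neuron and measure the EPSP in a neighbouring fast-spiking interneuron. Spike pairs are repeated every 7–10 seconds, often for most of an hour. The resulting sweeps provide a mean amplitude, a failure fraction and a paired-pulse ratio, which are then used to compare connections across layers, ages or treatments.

Measure each connection's untreated time course before pooling sweeps, and trace any drift by replacing one cell at a time. Recording can itself alter transmission, even with a chelator-free internal. In rat layer 5A, presynaptic dialysis appears to raise release enough to nearly double EPSPs over 20–30 minutes. A whole-session average then mixes different states, and late sweeps can conceal facilitation. The corresponding layer 2/3 synapse is stable, so neither predicts the other.

Note each break-in time and record for about 50 minutes. Plot five-sweep averages relative to the last ten minutes. Rising amplitude with falling failures and paired-pulse ratio suggests greater release, although postsynaptic changes can mimic this pattern.

To distinguish them, retain an interneuron for at least 45 minutes and patch another connected pyramidal neuron. Separately, retain the pyramidal neuron and change the interneuron. Time subsequent experiments from break-in of the partner whose replacement renews the drift. Test drugs on a flat plateau, and report early values separately as the likelier reflection of the intact synapse.

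The replacement evidence is sparse and the responsible factor unknown. Remeasure the effect outside room-temperature rat somatosensory slices with gluconate internals.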